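A quick look at a well-fitting crystal structure can persuade someone that a protein holds exactly the quinoline N-oxide that was added. But its oxygen can migrate to a neighboring carbon, probably under X-ray exposure. Accepting the name on the bottle then gives the wrong molecule and the wrong hydrogen bonds.

Similarly, a chemist heating a compound with thiolate to strip methyl groups from two sulfurs may lose a whole sulfur atom and form a new ring. The product's NMR pattern resembles the intended one closely enough to mislead.

Both workers trust an energetic step to do just its assigned job.

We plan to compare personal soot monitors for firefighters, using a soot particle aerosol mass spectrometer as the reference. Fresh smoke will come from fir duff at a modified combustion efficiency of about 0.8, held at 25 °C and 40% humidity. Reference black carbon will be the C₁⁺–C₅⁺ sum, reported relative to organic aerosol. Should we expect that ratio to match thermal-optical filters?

The reference also exposes reactive material to enough energy to change its identity, and anything so formed can be mistaken for an original ingredient.

| Case | Treatment | Unintended product |
|---|---|---|
| Crystal | X-rays, probably | Rearranged ligand |
| Synthesis | Hot thiolate | Closed ring |
| Smoldering smoke | Infrared laser | Probably char from organics |

Expect the reference ratio to exceed the filter value, which could lead us to blame a sound monitor for reading low.

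The analogies cannot say which ions to trust. Empirically, though on few smoldering conditions, clusters from C₅⁺ upward can carry about 90% of the signal, and C₅⁺ is the largest offender. The planned sum therefore goes one ion too far. Use C₁⁺–C₄⁺ only, at m/z 12, 24, 36 and 48, recalibrate on those ions, and divide by laser-on organic aerosol. This should bring the ratio into line with the filters, but validate absolute mass separately before grading the monitors.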